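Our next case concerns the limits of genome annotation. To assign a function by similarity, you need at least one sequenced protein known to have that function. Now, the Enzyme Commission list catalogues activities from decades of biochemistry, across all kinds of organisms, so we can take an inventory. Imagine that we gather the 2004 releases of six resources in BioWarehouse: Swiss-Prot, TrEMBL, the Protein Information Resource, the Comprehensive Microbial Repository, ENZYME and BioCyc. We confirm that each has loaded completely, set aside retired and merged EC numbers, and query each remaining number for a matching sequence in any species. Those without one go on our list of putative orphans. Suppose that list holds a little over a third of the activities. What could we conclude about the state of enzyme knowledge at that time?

We could conclude that a large share of known enzyme activities, on the order of a third, had no identified sequence in 2004, and so could not be assigned to any gene by similarity.

We might wonder whether we have merely measured poor bookkeeping, since a sequence published without its EC number would escape our query. Some entries will be of that kind, which is why we call them putative. But with roughly 4,000 activities, our list holds around 1,400, and for most to be artifacts, more than 700 sequenced enzymes would have to have been missed by all six resources. That is unlikely. Journals had long required sequence deposition, Swiss-Prot curators assigned EC numbers from the literature, and a single annotated sequence from any species is enough to remove an activity from our list. We also have good reason to expect real orphans, because many activities were described before cloning was routine, often in organisms that few people studied again. Recovering missed links would shorten the list while leaving a large gap.

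Biochemical knowledge, then, extended well beyond what had been connected to sequence. Genes for many of these enzymes were probably already sitting in finished genomes, labelled as hypothetical or given another function, and no improvement in similarity searching could name them. To make each one recognisable, we would first need to tie one protein sequence to its activity by experiment.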